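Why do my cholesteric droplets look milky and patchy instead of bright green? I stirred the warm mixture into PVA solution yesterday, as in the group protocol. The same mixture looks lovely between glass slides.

Most likely your mixture is fine and you're seeing the effect of droplet size and alignment. Between slides, the helices all point towards you and reflect together. In PVA solution they point radially, so each droplet returns only a small green spot. Stirring also makes many tiny droplets, which scatter white light and drown the colour.

Put a little emulsion under a coverslip with spacers, and examine it in reflection, alongside your slide sample at the same temperature. Then work through these possibilities, likeliest first:

1. The droplets are too small or crowded. If the larger ones have green centres amid a haze of fine ones, let them settle and replace the cloudy liquid with fresh PVA solution. Next time, stir gently, starting around 200 to 300 rpm for a minute or two, and aim for diameters of 20 to 100 µm.

2. The helices are disordered. Large droplets will look grainy or streaky, without a clean central spot. Warm a sealed portion to a few degrees above the clearing point, then cool it at about 0.5 °C per minute and leave it overnight.

3. The composition has shifted. Different central colours in different droplets suggest incomplete mixing, while crystals suggest something has come out of solution. Mix the stock above its clearing point until uniform, and warm the PVA solution before combining them. If crystals return, use a more soluble dopant or, for cholesteryl esters, reduce the highest melting component.

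If the droplets look good individually but the sample is still pale, spread a thin layer on black card or plastic and dry it overnight. The shrinking PVA flattens the droplets, aligning their helices much as your slides do, and usually gives far stronger colour. If you need them suspended and uniform, move to microfluidics.

Always judge the colour in a thin layer against black, lit from your side, since even good droplets can look milky in a vial.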